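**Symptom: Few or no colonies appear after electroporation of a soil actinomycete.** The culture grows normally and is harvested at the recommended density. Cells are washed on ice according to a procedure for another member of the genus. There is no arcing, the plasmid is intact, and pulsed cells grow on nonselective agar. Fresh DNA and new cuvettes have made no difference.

**Check first:** Put a drop of washed cells under the microscope. Cold washing makes some strains clump heavily, even when their relatives stay dispersed. Cells inside a clump are probably screened from the plasmid, so replacing reagents achieves little.

**Remedy:** If you see clumps, prepare a fresh batch with room-temperature washes. Harvest the culture without icing it, at 2,400 × g for 10 minutes at 15 °C. Wash three times with deionized water and once with 10% glycerol, inspecting each resuspension. Take up the cells from 100 mL of culture in 0.75 mL of 10% glycerol. Only then place them on ice, and use them immediately.

**Verification:** This remedy has narrow support and its mechanism is unproven. Before altering the pulse, divide one culture between the two wash temperatures, equalize final density and chilling, and compare transformants per microgram, corrected for the fraction plated. Confirm the outcome with separately grown cultures.

**Exception:** Strains that remain dispersed and transform well in the cold need no change.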